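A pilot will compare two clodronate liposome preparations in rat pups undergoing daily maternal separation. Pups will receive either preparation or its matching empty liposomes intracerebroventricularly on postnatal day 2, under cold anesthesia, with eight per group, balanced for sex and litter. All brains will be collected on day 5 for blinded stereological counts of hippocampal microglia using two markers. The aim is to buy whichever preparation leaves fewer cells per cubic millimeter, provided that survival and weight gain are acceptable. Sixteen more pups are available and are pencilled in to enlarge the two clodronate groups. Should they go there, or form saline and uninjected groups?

Saline and uninjected groups earn their place in clodronate experiments that ask what microglia do. There, the needle, the anesthesia and the lipid can each affect the outcome, and empty liposomes are themselves taken up by phagocytes, so you need to separate those effects from depletion. Your pilot ends in a purchase, which makes the test of an extra group whether it could change what you buy.

Suppose cold anesthesia and injection shift microglial density, or interact with maternal separation. Both preparations share those procedures, so an uninjected baseline would leave their order unchanged. Suppose instead that one supplier's lipid provokes microglia more than the other's. The matching empty groups can show that difference, and any such effect is already part of the number you care about, the cells remaining after the complete product. Saline could reveal an effect common to both lipids, which might matter for a later mechanistic study but would not choose between them.

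Tolerability is the best argument for untreated pups, since poor growth everywhere would be hard to attribute. But toxicity from clodronate will show against the empty liposomes, and a procedure with unacceptable losses is unusable as it stands, whatever the baseline.

The counting could also mislead if surviving cells lost a marker, or if swollen ventricles distorted the hippocampus. Two markers reduce the first risk, stereology ordinarily supplies the reference volume needed to notice the second, and neither would be cured by saline. Three days after injection is also a reasonable point to look for depletion, and it is the same for both products.

What could readily make you buy the wrong one is scatter. Ventricular injections in two-day-old pups vary in placement and leakage, and a death or two matters in a group of eight. Going to sixteen cuts the standard error of the deciding comparison by nearly thirty percent and gives a somewhat better view of survival and weight gain.

Put the sixteen pups where you pencilled them, eight more in each clodronate group, under the same sex and litter balance.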